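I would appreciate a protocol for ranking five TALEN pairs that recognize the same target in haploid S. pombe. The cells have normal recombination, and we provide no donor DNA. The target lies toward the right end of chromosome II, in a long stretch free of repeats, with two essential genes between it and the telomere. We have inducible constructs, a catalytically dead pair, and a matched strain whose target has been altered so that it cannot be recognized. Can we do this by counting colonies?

Yes, colony counting suits this site. Survival can fail to report cutting near a chromosome end when everything beyond the break is dispensable. Cells can then lose the tip, degrade inward to a repeat, and recombine to acquire a new end. Your target has two essential genes beyond it, so a haploid cell that loses that fragment dies, whether or not it gains a new end. The rest of the chromosome is also essential, and there are no nearby flanking repeats to rejoin the pieces. Go ahead with the ordinary assay.

1. Introduce the five pairs and the dead pair into both strains. Keep expression off while growing several independent transformants of each.
2. Pilot an active pair alongside the dead pair. During the first hours of induction, measure intact target by qPCR across the site, normalized to an uncut locus. Plate the same cultures to confirm that cutting comes with colony loss.
3. For the comparison, grow all cultures to a similar density and spread serial dilutions on inducing and noninducing medium. Incubate them identically until the colonies can be counted.
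4. Correct the counts for dilution and plated volume. For each culture, divide induced by uninduced colony-forming units.
5. Divide that ratio by the corresponding ratio for the same pair in the strain lacking a recognizable target. This corrects for effects of induction and toxicity unrelated to your site. The dead pair should give a value near one.
6. Rank the pairs by normalized survival, with the lowest value indicating the greatest activity. Report the spread among transformants, and treat overlapping pairs as unresolved.
7. If several pairs kill almost everything, weaken induction, or give a short pulse in liquid and plate on noninducing medium. An efficient nuclease can cut most sites within an hour, so long exposure can conceal real differences.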